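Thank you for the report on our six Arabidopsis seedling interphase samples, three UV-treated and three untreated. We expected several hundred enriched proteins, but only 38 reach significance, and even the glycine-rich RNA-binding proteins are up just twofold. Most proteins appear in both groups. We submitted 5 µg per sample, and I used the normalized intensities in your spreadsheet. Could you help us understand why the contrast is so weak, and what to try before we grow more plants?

My best bet is that equal loading and normalization flattened the contrast. Untreated interphases usually contain less protein, so taking 5 µg from each scales up the background. I'd check these in order.

1. Compare total yields per gram of tissue. If UV samples yielded substantially more, rescale the unnormalized intensities by the fraction of each preparation submitted. A fivefold yield difference would turn your twofold enrichment into roughly tenfold. Call these UV-enriched candidates, since free protein recovery can also rise with UV and rescaling lifts nonbinders too. List proteins detected only with UV separately, since missing values can exclude your best hits.

2. If yields were similarly high, suspect trapped protein, especially if Rubisco dominates. Re-extract any leftover undigested interphase twice, treat with RNase, then extract again and collect the organic phase. This also leaves most glycoproteins behind.

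3. If yields were similarly low, suspect weak crosslinking, because leaf pigments absorb UV. Check the lamp's 254 nm output with a meter.

The quickest bench check is a silver stain and GRP7 western of undigested leftovers, loaded by equal starting tissue, with and without RNase. Attached RNA retards the protein, so RNase should strengthen its normal band in UV samples. If so, reanalysis may be enough for a candidate list. Validate key hits the same way.

If you do need more plants, first pilot one, two and three doses of 150 mJ/cm² on a single layer of seedlings on ice. Then submit four replicates as equal tissue equivalents, with a constant protein spike for normalization. If you can label with 15N, pooling labeled UV tissue equally with unlabeled controls before extraction should equalize free protein, though this needs piloting in seedlings.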